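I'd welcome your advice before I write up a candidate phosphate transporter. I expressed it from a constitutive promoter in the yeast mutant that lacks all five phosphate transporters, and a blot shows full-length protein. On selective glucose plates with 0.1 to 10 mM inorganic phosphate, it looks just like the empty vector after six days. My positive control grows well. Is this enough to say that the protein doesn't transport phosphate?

Calling it inactive now could turn a weak transporter into a false negative. Your plates ask whether it can cover the cell's entire phosphorus requirement, and a working protein may fall short of that.

Repeat the assay with two matched series at 0, 0.1, 1 and 10 mM KH₂PO₄, balancing potassium with KCl. To one series, add filter-sterilized glycerol-3-phosphate (G3P) to 1 mM after cooling. This keeps the mutant growing, so a little extra uptake can become visible.

Grow your precultures with 1 mM G3P too. Wash them, remove all phosphorus for four hours, and spot 5 µL of tenfold dilutions starting at an OD₆₀₀ of 0.5. Every plate needs the empty vector, your positive control and the wild type. Allow about three days at 28°C with G3P and up to six without.

Expect the vector to grow on G3P. If your candidate outgrows it only when phosphate is also present, that suggests weak transport. The same lead on G3P alone doesn't establish it. Experience with this supplement is limited and the dose isn't optimized, so confirm in triplicate liquid cultures and use radiolabeled uptake for proof.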